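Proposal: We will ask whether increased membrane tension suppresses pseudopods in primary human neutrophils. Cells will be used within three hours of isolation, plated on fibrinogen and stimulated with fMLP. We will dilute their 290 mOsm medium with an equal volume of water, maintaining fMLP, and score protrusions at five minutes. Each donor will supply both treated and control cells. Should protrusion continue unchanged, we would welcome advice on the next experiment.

Review: Donor variation would be the customary objection, but each donor serves as their own control.

The weaker link is the use of a single treatment strength as proof that an internal quantity has moved. Where cells can defend that quantity, their response may be nearly flat over a range of doses and appear only once the defence is exhausted. A negative result within that range says little about what the quantity controls.

Continued protrusion at 145 mOsm might thus be mistaken for evidence that primary cells lack tension feedback. There is a specific reason for doubt. Stimulated HL-60 cells, a neutrophil-like line, can retain polarity and an unchanged tether force at 140 mOsm, yet gain tension and lose polarity at 70 mOsm. Membrane reservoirs or volume regulation may be responsible. Results across laboratories are mixed, and for primary neutrophils this is only a suspicion that needs testing.

The next experiment should therefore locate their own threshold. Add one, two and three volumes of water, giving about 145, 97 and 73 mOsm, with fMLP held steady. Because protrusion is the outcome under study, it cannot also certify the dose. Measure static tether force by atomic force microscopy in each cell before and five minutes after dilution, discarding traces with multiple breakage steps. Then score pseudopods at the least severe dilution that consistently increases force.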